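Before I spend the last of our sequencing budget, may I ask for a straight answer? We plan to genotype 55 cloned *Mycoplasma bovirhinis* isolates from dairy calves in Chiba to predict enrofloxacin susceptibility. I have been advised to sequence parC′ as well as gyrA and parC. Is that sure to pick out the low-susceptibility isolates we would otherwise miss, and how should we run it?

It works in Japanese isolates like yours, and it is worth the money. Most carry parC′, a divergent homolog of parC, and the Ser80 substitution often occurs only there. Sequencing just gyrA and parC misses about half of the double mutants. Those isolates have high enrofloxacin MICs, about 8 µg/mL or more, despite clean wild-type parC reads. The exact gain in your 55 is not guaranteed, and a genotype gives you a prediction rather than an exact MIC.

ParC′ probably serves as an alternative topoisomerase IV subunit, though its substitution could instead mark lineages with another determinant. Typing it is informative in Chiba either way, so you need no pilot.

1. Grow each cloned isolate to log phase and extract DNA. Stay with the clones, because a mixture of single mutants could read as a double mutant.

2. Set up three separate reactions per isolate, with specific primer pairs for the resistance-determining regions of gyrA, parC and parC′. The separate parC′ reaction is what makes the difference.

3. Include the type strain PG43T as the parC control, HAZ2616 as the parC′ control, and water.

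4. Using PrimeSTAR GXL, run 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb.

5. Clean up each product and sequence it with its own PCR primers.

6. Score GyrA Ser83 and Ser80 in both homologs. These are *E. coli* positions, so look at GyrA 141 and ParC 87 when aligning to the type strain.

Expect a good number with the GyrA change alone, which goes with lower MICs. Order sequencing for all three targets, and report low enrofloxacin susceptibility as the prediction wherever a GyrA Ser83 change accompanies a Ser80 change in ParC, ParC′ or both.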